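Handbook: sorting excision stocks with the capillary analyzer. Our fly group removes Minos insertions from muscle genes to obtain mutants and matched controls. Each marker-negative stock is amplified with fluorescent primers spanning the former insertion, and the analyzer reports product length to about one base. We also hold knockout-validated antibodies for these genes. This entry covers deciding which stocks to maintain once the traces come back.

1. Retain stocks with normal peaks. Even perfect sizing misses changes outside the amplicon, and complete excision with intact exons can accompany protein loss.
2. Immunostain homozygous muscle from every stock alongside wild type and knockout. The frequency of hidden alleles is unknown, and staining checks your own collection.
3. Test weakly staining stocks over a deficiency, because failure to complement ties the defect to that region.
4. Sequence confirmed alleles and their parent across the whole gene, since the lesion may be intronic.
5. Require normal protein and phenotype in controls, as peak position guarantees neither.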